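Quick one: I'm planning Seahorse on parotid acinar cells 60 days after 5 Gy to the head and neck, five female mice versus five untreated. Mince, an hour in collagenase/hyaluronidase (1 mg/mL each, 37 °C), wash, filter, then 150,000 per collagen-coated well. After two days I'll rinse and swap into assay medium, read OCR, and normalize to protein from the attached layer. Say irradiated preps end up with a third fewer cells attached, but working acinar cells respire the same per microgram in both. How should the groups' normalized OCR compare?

Protein normalization suits uniform cell-line monolayers, where nearly all the protein belongs to living cells of one type. A parotid digest instead contains acinar clusters, duct cells, stroma and some damaged material, so the question is whether the attached protein represents working acinar cells equally well in both groups.

One risk is non-respiring protein from dead cells, coating or fibrotic matrix. To create a 20% deficit, its share would have to rise from, say, 10% in controls to 28% after irradiation. That is unlikely here. Acute radiation-induced death is long over by day 60, a single 5 Gy dose should cause limited fibrosis, and digestion, filtering and rinsing remove most matrix and loose dead cells. A typical thin coating adds roughly 1 µg against some 20–30 µg of cell protein, shifting the comparison by about 2% at most.

Another risk is a changed cell mixture, since irradiated glands may yield proportionally more duct, stromal or immune cells. These cells contribute respiration as well as protein, however, so only their difference in respiration per microgram matters. As a rough illustration, if their protein share rose from 15% to 25% and they respired 50% faster or slower than acinar cells, normalized OCR would move by about 5%. A large distortion would require substantial replacement of the large, protein-rich acinar cells, which is unlikely after this dose and only two days of culture.

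The groups should therefore have approximately equal normalized OCR. Irradiated wells should give about a third less raw OCR and about a third less protein, and these reductions cancel. The protein should be measured from the same wells after washing off the assay medium. Poorer attachment alone will not produce an apparent respiratory defect.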